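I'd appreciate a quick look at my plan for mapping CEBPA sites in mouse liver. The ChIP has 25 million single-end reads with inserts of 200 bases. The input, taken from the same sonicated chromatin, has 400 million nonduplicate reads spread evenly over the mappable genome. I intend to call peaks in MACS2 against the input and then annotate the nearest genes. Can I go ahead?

Yes. An input can create weak false peaks when it is so sparse or patchy that MACS2 underestimates the local background. Yours comes from the same chromatin, covers the genome evenly, and is sixteen times deeper than the ChIP, so it supplies a well-measured background. Use it as planned:

`macs2 callpeak -t chip.bam -c input.bam -g mm --nomodel --extsize 200 -q 0.05`

Afterward, remove blacklisted regions, make sure familiar targets such as Alb are present, and move on to annotating your genes.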